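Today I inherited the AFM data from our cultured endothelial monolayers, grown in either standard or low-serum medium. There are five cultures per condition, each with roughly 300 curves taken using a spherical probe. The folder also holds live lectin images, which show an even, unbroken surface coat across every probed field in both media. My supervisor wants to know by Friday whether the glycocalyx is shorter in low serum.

Can I average these fits? That goes wrong on patchy surfaces such as excised arteries, where bare sites return false short lengths and have to be separated out first. Here the images show continuous coating wherever we probed, in both conditions, so there is no bare population to remove. Forcing two clusters would only split genuine brush measurements. I'll fit the brush model to each curve as usual, take the geometric mean length for each culture, and compare the media with cultures as my replicates.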